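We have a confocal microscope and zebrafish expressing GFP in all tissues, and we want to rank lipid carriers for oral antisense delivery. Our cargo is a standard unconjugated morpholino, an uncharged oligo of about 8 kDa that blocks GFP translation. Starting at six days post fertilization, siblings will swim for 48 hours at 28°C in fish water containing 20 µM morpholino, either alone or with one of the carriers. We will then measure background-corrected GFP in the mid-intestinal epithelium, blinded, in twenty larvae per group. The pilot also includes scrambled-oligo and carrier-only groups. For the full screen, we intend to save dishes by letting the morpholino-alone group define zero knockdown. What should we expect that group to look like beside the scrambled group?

An uncharged 8 kDa oligo crosses membranes poorly, so we would expect little entry through the skin. By six days, however, larvae have an open gut and swallow the surrounding water. The intestinal lining will therefore meet the morpholino directly for two days. Digestion will not remove it, because its backbone resists nucleases and proteases.

It then reaches the mid-intestine, which contains lysosome-rich enterocytes specialized for taking up luminal macromolecules. They do so partly by fluid-phase endocytosis, which requires neither charge nor a carrier. We would thus be measuring the very region best equipped to collect naked oligo. A protein taken up there is digested, whereas a morpholino can accumulate intact.

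Most will stay trapped in vesicles, so the question is whether enough escapes. An embryo injection of a few nanograms into a few hundred nanolitres gives an effective concentration of roughly one micromolar. Our bath is about twenty times that, so the cytosol need only reach around five percent of the bath concentration. With continuous uptake and negligible breakdown, even inefficient leakage could achieve this, although we cannot calculate the escape rate.

Could existing GFP hide the effect? Assuming a half-life of about a day, a complete block would leave a quarter of the signal after 48 hours, and a half block about 60 percent. Slower turnover or delayed entry would soften the drop without necessarily concealing it. Nonspecific gut stress is less troubling, since the scrambled oligo should largely share it.

Our forecast is that the morpholino-alone group risks being measurably dimmer than the scrambled group in the mid-intestine. We think partial knockdown more likely than not, though its size is uncertain. Calling that zero would understate delivery and could make working carriers look inactive. We should keep the scrambled group as the zero in the full screen, and treat morpholino alone as the benchmark that each carrier has to beat.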